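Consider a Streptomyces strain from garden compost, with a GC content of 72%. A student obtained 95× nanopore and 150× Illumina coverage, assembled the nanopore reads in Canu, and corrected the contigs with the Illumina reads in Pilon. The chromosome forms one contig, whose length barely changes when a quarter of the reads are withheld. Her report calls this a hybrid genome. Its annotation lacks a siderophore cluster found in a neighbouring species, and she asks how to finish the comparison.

Keep this assembly and proceed with the ordinary cluster comparison. Nothing here calls for rebuilding it.

Missing clusters are suspect when a genome of extreme GC has been assembled from short reads first, as in Unicycler or hybrid SPAdes. Those programs inherit gaps in the Illumina graph, and above 70% GC they can omit a tenth or so of a genome despite ample data. The remedy is to assemble the long reads independently, polish them, and compare the assemblies by nucleotide alignment. Laboratories differ in how much loss they see, and hybrids can be nearly complete at 30–68% GC, so anyone using those programs should check their own strain.

Although the student says "hybrid", Canu built her contigs from nanopore reads alone. The Illumina reads entered afterwards, so a region they covered poorly would remain in the assembly, merely less well corrected. The stable length with fewer reads also indicates adequate depth. The remaining work is routine.

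1. Predict clusters on all the polished contigs, marking any call that is split or touches a contig end.
2. Align the neighbour's siderophore cluster and its flanks to the assembly as DNA. A leftover indel can conceal a protein match even when the gene is there.
3. If the cluster turns up with broken genes, check for uniquely mapped Illumina reads before believing the frameshifts.
4. If it does not turn up, confirm the negative by mapping raw nanopore reads to the neighbour's genome. Look for no coverage specific to the cluster and, ideally, reads running directly from one flank into the other.
5. When the assembly and reads both lack the cluster, report it as absent. Describe the method as Canu assembly with Pilon polishing, so that readers know which data built the contigs.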